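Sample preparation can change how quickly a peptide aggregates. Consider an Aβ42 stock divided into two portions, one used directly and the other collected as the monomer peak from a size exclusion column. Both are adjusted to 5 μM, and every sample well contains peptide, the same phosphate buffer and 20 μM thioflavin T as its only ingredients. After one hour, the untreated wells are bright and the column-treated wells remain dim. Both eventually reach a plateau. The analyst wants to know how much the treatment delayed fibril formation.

Use the fluorescence curves directly and compare their half-times. Dim wells need independent confirmation when they contain an additive, such as amphipol, that might bind growing fibrils and prevent the dye from reaching them. These wells hold only peptide, buffer and dye, at matching concentrations. There is no additive to conceal fibrils, so the ordinary kinetic analysis applies.

1. Subtract the reading of a buffer-plus-dye blank from each well at every time point. Use data collected at the same gain, temperature and shaking settings.

2. Plot each well separately. Estimate its starting fluorescence, F₀, from the earliest readings and its final fluorescence, Fmax, from the plateau. If a curve is already rising at the first reading, record that its lag was too short to measure.

3. Normalize each trace as y(t) = (F(t) − F₀) / (Fmax − F₀). This expresses the progress of the reaction on a scale from zero to one.

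4. Find the half-time by interpolating between the readings on either side of y = 0.5. Count time from the start of incubation, including any delay before the first reading.

5. Calculate the mean half-time and its spread for each condition. Divide the treated value by the untreated value to obtain the fold delay. Repeat with independently prepared stocks, since wells filled from one tube do not capture variation between preparations.

6. Report the half-times and their ratio, along with the peptide concentration, buffer, temperature and agitation. Show the blank-corrected curves as well as the normalized ones.

A longer half-time can be reported as slower fibril formation. The likely explanation is that the column removed small aggregates that would otherwise have seeded growth. The low reading at one hour therefore has its usual meaning, which is that little fibrillar material had yet formed.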